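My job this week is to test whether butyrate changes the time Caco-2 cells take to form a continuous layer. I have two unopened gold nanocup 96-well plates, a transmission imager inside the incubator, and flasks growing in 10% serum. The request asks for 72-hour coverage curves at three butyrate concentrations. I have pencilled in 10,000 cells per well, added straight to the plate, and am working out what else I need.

That draft risks faint, scattered signals, because only cell material hugging the gold registers. I need firmer attachment and 20,000 cells per well. Cationic polyethyleneimine is a better bet than serum alone, poly-L-lysine or collagen IV. Wells and blanks will get 50 µL at 100 µg/mL for two hours at 37°C, then two sterile water rinses to clear toxic free polymer. I'll record baselines in matching warm medium before seeding. Since labs disagree about the benefit, I'll keep some bare wells to check it and to see whether the coat masks butyrate's effect.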